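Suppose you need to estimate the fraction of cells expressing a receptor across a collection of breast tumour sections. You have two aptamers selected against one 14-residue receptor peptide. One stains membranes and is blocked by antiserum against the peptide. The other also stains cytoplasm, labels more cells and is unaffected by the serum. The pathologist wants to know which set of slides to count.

Your count depends on whether that second aptamer is specific, and blocking hasn't told you. Fourteen residues can hold two epitopes, and the serum may cover just one. Discard those slides and you might miss real positive cells. So capture the peptide on the serum's antibodies and measure aptamer binding, with and without peptide. Enrichment of only the unblocked aptamer supports a second site. Then check that a 50-fold excess of soluble receptor reduces its staining while sparing an unrelated aptamer's. Confirm by pull-down and blot before counting, remembering that additional targets remain possible.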